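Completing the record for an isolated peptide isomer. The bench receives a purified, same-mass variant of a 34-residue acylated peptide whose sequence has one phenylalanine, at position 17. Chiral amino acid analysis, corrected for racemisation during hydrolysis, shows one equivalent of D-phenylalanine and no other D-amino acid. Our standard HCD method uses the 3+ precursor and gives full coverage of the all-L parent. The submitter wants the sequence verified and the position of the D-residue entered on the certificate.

1. Establish what the spectra must prove. When a D-residue could occupy several positions, its location rests on fragment intensities, and a well-fragmenting 3+ ion may miss a site that 4+ shows. Here the only D-amino acid is phenylalanine, which occurs once. HCD need only verify the sequence, so keep the standard method.
2. Check the intact mass against the parent to confirm the expected composition.
3. Fragment 3+ at the usual energy, because it already provides the required coverage.
4. Match b and y ions within 10 ppm and check the whole ladder, since rearranged sequences can share an intact mass.
5. Confirm a residue mass of 147.068 Da between b(16) and b(17), or between y(17) and y(18). This places phenylalanine at position 17.
6. Review the chiral analysis controls, because that assay supplies the configuration. Similar fragment intensities in variant and parent do not contradict it.
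7. Enter D-phenylalanine at position 17, citing HCD for sequence and chiral analysis for configuration. Comparing precursor charges is unnecessary for this assignment.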